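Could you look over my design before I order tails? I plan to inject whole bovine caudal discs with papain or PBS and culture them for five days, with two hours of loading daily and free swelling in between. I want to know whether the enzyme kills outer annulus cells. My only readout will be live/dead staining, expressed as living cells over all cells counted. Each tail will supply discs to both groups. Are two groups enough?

Yes, they are. A third, uncultured group matters when you are judging dehydration, because the outer annulus of PBS controls can swell and make papain-treated tissue look dry while it remains near fresh values. Labs differ on this, so anyone measuring hydration should check their own controls. Your endpoint, however, is one cell count divided by another, and extra tissue water cannot dilute that ratio. Randomize discs within each tail, stain and count both groups alike, and compare papain directly with PBS, accounting for animal. Order tails for the two groups you planned.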